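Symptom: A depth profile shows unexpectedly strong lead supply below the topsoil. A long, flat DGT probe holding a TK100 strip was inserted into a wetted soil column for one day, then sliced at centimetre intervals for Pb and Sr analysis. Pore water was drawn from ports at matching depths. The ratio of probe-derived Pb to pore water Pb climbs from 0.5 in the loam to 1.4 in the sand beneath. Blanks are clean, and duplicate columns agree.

Likely cause: The strip may be releasing Pb from the soil. TK100 gives up protons as it binds cations, whatever the shape of its housing, and acid frees sorbed Pb. The ratio describes natural replenishment only if the probe does nothing except remove metal. Readings can be about three to ten times those from Chelex, with the greatest excess expected where buffering is weak. A change in buffering with depth can therefore look like a change in supply.

Remedy: Insert a Chelex probe under identical conditions and slice it at the same depths. For each slice, calculate cDGT = MΔg/(DAt) from bound mass, diffusion layer thickness, diffusion coefficient, exposed slice area and time. Divide by pore water Pb at that depth, and interpret the Chelex profile. Retain TK100 for Sr.

If you cannot repeat the run: Report every Pb ratio as an upper bound, including those below 1. Do not rescale the profile.

Confirmation: Acidification at the interface is inferred, so compare probe-face pH with bulk pH and measure each layer's acid buffering.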